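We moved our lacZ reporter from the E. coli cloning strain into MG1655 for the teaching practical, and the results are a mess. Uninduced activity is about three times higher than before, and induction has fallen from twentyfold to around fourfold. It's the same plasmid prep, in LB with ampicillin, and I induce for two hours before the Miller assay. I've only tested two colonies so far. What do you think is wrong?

The likeliest cause is MG1655's own lacZ. Common cloning strains such as DH5α and TOP10 make no active beta-galactosidase themselves, but MG1655 has an intact lac operon, and the Miller assay measures both sources. Added background raises the baseline and compresses the fold change. However, uninduced chromosomal activity is low, so this fits best if your original baseline was only a few Miller units or so.

If it was much higher, suspect weaker repression instead. For a lac or tac promoter, check whether the old strain carried lacIq, as XL1-Blue and JM109 do. MG1655 makes about a tenth as much repressor, which a multicopy plasmid easily titrates. Putting lacIq on the reporter or a compatible plasmid fixes that. If you induce with arabinose, MG1655 also consumes the inducer, which TOP10 and DH10B do not.

To tell these apart, assay both strains with the reporter and with empty vector, each with and without inducer, using three fresh colonies apiece. Plasmid-free cells grown without ampicillin will do if you have no empty vector. If MG1655 without the reporter accounts for the extra activity, it's the chromosomal gene. If the excess needs the plasmid, it's leakiness or copy number. Compare absolute Miller units, because your figures imply that induced activity has also fallen by about 40%, which background alone wouldn't explain.

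That fall could reflect growth, since MG1655 grows faster than most cloning strains and may be leaving exponential phase within your two hours. Dilute washed overnight cells 1:100 into fresh medium with 100 µg/mL carbenicillin to limit plasmid loss, induce at an OD600 of about 0.2, and sample at one and two hours.

For the practical, I'd use a lacZ deletion strain such as BW25113, supplying lacIq if your promoter needs it. If time is short, go back to the cloning strain, which already gives the students a clear twentyfold induction.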